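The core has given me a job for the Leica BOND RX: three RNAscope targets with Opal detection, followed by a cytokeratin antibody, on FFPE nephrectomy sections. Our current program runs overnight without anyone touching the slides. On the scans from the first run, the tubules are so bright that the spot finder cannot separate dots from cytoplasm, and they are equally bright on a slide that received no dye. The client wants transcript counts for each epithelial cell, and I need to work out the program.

This tissue needs an alkaline peroxide photobleach. Doing it before loading would preserve my unattended run, but bleaching ahead of hybridization impairs staining, most likely through RNA damage. I would risk reporting low counts and falsely negative cells. Doing it after the finished run would expose the dyes to bleach.

The robot builds the same kind of amplification trees as the manual assay, and once assembled they survive well enough to give countable dots. I therefore need to split the program between AMP3 and the first HRP reagent.

1. I will run normal pretreatment on the instrument, keeping retrieval, protease and the kit's own peroxide block where they are.
2. The first segment will continue through hybridization, AMP1, AMP2 and AMP3, with their washes, and then stop.
3. I will unload the slides and rinse them briefly in PBS, keeping them wet.
4. I will lay them flat in a transparent dish of freshly mixed 4.5% hydrogen peroxide and 24 mM NaOH in PBS, and set it on a white lightbox for 30 minutes.
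5. I will wash them thoroughly in sterile deionized water, followed by wash buffer, because carryover could impair HRP.
6. After reloading, the second segment will apply HRP reagent, Opal and HRP blocker for each channel in turn. I must check that it does not repeat pretreatment.
7. Cytokeratin staining, counterstaining and mounting will come last.

Support for this placement is limited and qualitative, and some signal may still be lost. Before loading the client's slides, I will run POLR2A and dapB on adjacent sections with and without the bleach and scan them identically. Tubule brightness should fall while POLR2A dots per cell hold and dapB stays essentially empty. If I lose dots, I will cut the time on the lightbox and leave the break where it is.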